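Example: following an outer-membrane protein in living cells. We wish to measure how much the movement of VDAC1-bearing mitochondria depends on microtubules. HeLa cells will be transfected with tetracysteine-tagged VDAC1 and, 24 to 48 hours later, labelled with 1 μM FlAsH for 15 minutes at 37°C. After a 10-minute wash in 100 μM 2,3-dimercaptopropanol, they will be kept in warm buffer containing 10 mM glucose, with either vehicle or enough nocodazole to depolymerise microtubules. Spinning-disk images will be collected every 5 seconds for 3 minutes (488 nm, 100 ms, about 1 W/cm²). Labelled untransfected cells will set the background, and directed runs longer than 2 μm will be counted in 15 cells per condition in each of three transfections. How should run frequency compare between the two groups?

Let's start with what produces a run. In HeLa cells, sustained mitochondrial movement over several micrometres is driven mainly by kinesin and dynein on microtubules, while actin mostly contributes anchoring and shorter movements. At roughly 0.1 to 0.5 μm per second, a 2 μm run lasts 4 to 20 seconds. We will miss some brief runs with 5-second frames, but capture the longer ones.

Now we ask whether the imaging itself could stop them. Excited FlAsH can generate reactive oxygen species, and here it sits on the mitochondrial surface. If that depolarised and stalled the control mitochondria, we would lose our contrast. We have about 37 frames of 0.1 seconds at 1 W/cm², so the total is under 4 seconds of light, or about 4 J/cm². That is a gentle live-imaging dose, well below those generally used for deliberate photoinactivation. It would have to halt most transport early in a three-minute movie to hide the effect, which is unlikely. We can confirm this by comparing the first and last minutes of the vehicle movies.

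We should also ask whether the moving objects are really mitochondria. FlAsH binds some other thiol-containing proteins, but the dithiol wash reduces this and the labelled untransfected cells show what remains. The tetracysteine tag is small and unlikely to obstruct VDAC1 import. Residual background might cost us some dim objects in both groups, but would hardly erase a large difference in directed movement.

So we expect run frequency to be much lower with nocodazole. Vehicle cells should show a subset of mitochondria making directed runs longer than 2 μm, while treated cells should show few or almost none, with local jiggling and shape changes remaining. We report runs per mitochondrion per minute, and take one minus the nocodazole-to-vehicle ratio as the microtubule-dependent fraction of long-range movement.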